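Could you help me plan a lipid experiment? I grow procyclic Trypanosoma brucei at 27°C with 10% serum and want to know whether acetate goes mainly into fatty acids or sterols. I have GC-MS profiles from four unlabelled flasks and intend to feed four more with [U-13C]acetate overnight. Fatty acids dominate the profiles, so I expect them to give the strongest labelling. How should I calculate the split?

Expect your endogenous sterols to label while total fatty acids stay near background, even with similar amounts of acetate entering each. Serum can supply much of the fatty acid pool, so its size says little about synthesis. Being five to ten times larger, it also gives five to ten times less enrichment for the same input. Here is what I would do.

1. Check detectability first, as this matters most. Divide an independent estimate of incorporated tracer carbon by each pool's measured carbon. If the answer is near the scatter among your four controls, measure the split with 14C, which has virtually no natural background.

2. Following your local radiation rules, incubate about 10^8 cells for 16 hours in 5 ml containing 4 mM acetate and 10 µCi of [1-14C]acetate. Match glucose, threonine and leucine between flasks, because other carbon sources can shift the split.

3. Wash the cells and extract the lipids. Transesterify for one hour at 80°C in methanol and sulfuric acid (40:1), resolve methyl esters and sterols by thin-layer chromatography, and count both bands.

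4. Divide each band's dpm by the medium's dpm per nmol of total acetate, nominally 1,110 for this recipe. Normalise to time and cell number. You are measuring retained label, which excludes synthesis from other precursors and carbon lost in the pathway.

5. Keep your 13C flasks and plot every sterol separately. Imported cholesterol should remain unlabelled, while enriched endogenous sterols confirm uptake.

6. Describe unchanged fatty acids as below detection. Multiplying an insignificant excess by a large pool gives no reliable rate. Use the detection limit times pool carbon as a ceiling, and compare it with the radiolabel result in matching units.

These expectations rest on one strain in rich medium, and dilution has not been tested directly. Delipidated serum or longer labelling might reveal fatty acid enrichment in your line.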